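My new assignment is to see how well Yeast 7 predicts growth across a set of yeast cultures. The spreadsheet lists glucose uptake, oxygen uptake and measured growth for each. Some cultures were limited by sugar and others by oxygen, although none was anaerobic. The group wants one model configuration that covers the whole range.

My first instinct is to fix both uptakes and maximize growth. I do need that, with negative values on r_1714 for glucose and r_1992 for oxygen. However, it leaves the optimizer free to exploit a loop through r_1117, an unsupported mitochondrial aspartate transport step. The sugar-limited cultures could look fine while those with high glucose-to-oxygen ratios grow too fast on paper. So my shared configuration will have r_1117 bounded at (0, 0).

To verify the effect, I will solve both versions and graph predicted minus measured growth against that ratio. Mainly the high end should drop.

What if it stays high? Raising ATP maintenance is tempting, but that would drag down the good predictions too. Instead I will pin the worst culture at its maximum growth, minimize total absolute flux, and follow any oversized fluxes. Loop reactions that lack support in their proteins' documented functions get blocked one at a time, with every culture recalculated. Maintenance comes last, and I will judge the fit by slope and residuals as well as correlation.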